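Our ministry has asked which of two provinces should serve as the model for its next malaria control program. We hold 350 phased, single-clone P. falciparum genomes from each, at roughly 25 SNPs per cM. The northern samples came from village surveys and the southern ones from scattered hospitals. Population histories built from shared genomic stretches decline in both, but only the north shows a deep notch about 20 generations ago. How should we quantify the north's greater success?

The notch cannot yet support that ranking. Village surveys may collect more sibling parasites, and segments with a common ancestor under 1.5 generations ago can help create an IBDNe notch near generation 20, even when accurately detected. I would proceed as follows.

1. Call identity-by-descent segments in both provinces with hmmIBD. At your density, other callers can miss short segments, causing oscillations and inflated older sizes. If you must use one, grid-search its marker-density thresholds in simulations until false positives and false negatives are low and balanced.

2. Hold the minimum length near 2 cM. A 4 cM floor leaves the siblings' long segments in place, while widening intervals or pulling older estimates down.

3. For each province, simulate a smooth decline with matching sample size, recombination rate and marker density, and keep the genealogies. Remove true segments younger than 1.5 generations, along with called segments overlapping them in the same genome pair.

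4. Run IBDNe on true and called segments, before and after removal. The true segments isolate the effect of relatives, and their contrast with the calls reveals calling error. Removal should greatly reduce a simulated notch, though some may remain.

5. Approximate this in your field samples, where ages are unknown. Divide each pair's total shared length by the map length, and prune at, say, 0.9, 0.5, 0.35 and 0.25, rerunning each time. Siblings often share a quarter to half of their genomes, so clone removal misses them. Calibrate this unvalidated proxy in your simulations, because heavy pruning can inflate recent sizes and distort the comparison.

6. Send the ministry both broad trends alongside case records. Label the notch a possible artifact of relatives unless independent evidence supports it, even if it survives filtering.

The explanation is partial and rests on limited, idealized simulations, with mixed results elsewhere. Use steps 3 and 4 to check that it applies to you, since a real northern bottleneck remains possible.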